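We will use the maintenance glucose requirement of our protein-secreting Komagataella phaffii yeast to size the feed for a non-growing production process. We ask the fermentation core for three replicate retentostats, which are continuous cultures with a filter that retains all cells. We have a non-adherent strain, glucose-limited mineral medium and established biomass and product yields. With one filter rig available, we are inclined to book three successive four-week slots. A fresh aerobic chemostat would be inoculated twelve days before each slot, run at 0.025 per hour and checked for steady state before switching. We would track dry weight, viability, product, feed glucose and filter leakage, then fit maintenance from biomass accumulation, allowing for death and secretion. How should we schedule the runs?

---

Twelve days at 0.025 per hour amounts to 7.2 volume changes, leaving less than a thousandth of the original batch liquid. Leftover nutrients should therefore not inflate the early biomass gain and make maintenance look small, and the steady-state check covers slower settling. The same period allows only about ten generations, giving a rare non-secreting mutant little chance to take over. Because each chemostat starts fresh, no replicate waits longer or inherits adaptation from another, and none needs the filter until its slot begins.

Is four weeks long enough to speak for non-growing cells? With constant feed, biomass approaches its ceiling on a timescale equal to the reciprocal of maintenance multiplied by maximum yield. Taking illustrative values of three milligrams of glucose per gram per hour and half a gram of biomass per gram of glucose, that is about 670 hours, or one slot. We would not reach the plateau, but growth would fall to around 0.001 per hour, with maintenance taking most of the glucose. Maintenance can decline as this yeast slows, and the accumulation curve would cover the slow range relevant to our process.

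Lost cells could imitate high maintenance, since either leaves less biomass for the glucose supplied. Leakage is measured, however, and a non-adherent strain is unlikely to hide much mass on the walls or clog the filter by sticking. Dead cells would bias us the other way by adding weight without consuming glucose, but viability corrects for that. Secretion has its own term in the fit.

Running successively could also turn drift between medium batches into an apparent biological difference. Measuring feed glucose removes the most direct source, and the remaining variation between runs belongs in the uncertainty we carry into production.

Book the three successive four-week slots as proposed, inoculating each fresh chemostat twelve days ahead. We can be reasonably sure this schedule will give a sound estimate for sizing the feed.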